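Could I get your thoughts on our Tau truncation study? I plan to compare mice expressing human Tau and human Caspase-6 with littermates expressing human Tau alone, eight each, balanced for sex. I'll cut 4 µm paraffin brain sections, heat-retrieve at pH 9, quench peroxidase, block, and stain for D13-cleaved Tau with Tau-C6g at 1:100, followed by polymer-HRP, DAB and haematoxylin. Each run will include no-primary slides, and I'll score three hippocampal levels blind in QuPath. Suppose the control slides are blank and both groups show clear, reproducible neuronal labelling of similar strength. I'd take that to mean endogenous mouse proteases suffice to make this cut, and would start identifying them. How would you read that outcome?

The inference depends on the DAB signal representing Tau cut at D13. Endogenous peroxidase or polymer binding to mouse immunoglobulin could mimic labelling, but blank no-primary slides largely exclude both. Genetic background and sex are also unlikely explanations in balanced littermates.

Those blank slides cannot show what Tau-C6g itself binds, however. A cleavage-specific antibody must distinguish a newly exposed end from the same residues within intact protein. Both groups express human Tau, probably with far more intact protein than fragment, so even weak recognition of the intact form could produce clear, reproducible and similar neuronal staining. An unrelated neuronal protein could do the same. Selectivity on a blot would not settle this, because fixation, pH 9 retrieval and amplified detection at 1:100 can change what is recognised.

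Endogenous cleavage remains plausible, particularly since mice have their own Caspase-6. The human enzyme might be largely inactive, or saturated DAB might conceal a real increase. But these possibilities only become interpretable once the signal is known to require cleavage, and neither group provides a known cleavage-negative sample.

I would read the outcome as Tau-C6g immunoreactivity that is not detectably increased by human Caspase-6, with a substantial risk of cross-reactivity, and hold the protease search for two checks. First, stain identically fixed and embedded cell pellets expressing no Tau, Tau beginning at residue 14, or cleavage-resistant D13A full-length Tau, with both constructs at levels comparable to those in the transgenic neurons. Only the fragment should stain. Second, immunoprecipitate Tau from rapidly frozen Tau-only brain with a mid-region antibody and look by mass spectrometry for the human peptide beginning at residue 14, using trypsin, which should not create that end. If both succeed, the search is justified. I am confident that the staining alone is insufficient, though unsure which explanation will prove correct.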